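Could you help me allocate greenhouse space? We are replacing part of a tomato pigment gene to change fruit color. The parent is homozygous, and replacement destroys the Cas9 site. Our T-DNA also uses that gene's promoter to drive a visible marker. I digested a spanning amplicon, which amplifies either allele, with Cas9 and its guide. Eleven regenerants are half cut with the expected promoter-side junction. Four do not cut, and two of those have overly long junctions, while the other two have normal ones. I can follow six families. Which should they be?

Give four places to the uncut plants, including both with long junctions. Losing both sites probably marks strong, early cutting, which sometimes replaces one allele while end joining mutates the other.

Your half-cut plants look like ideal heterozygotes, but a donor carrying the target's promoter can recombine with itself or another copy and integrate elsewhere. That junction is real DNA, so template-switching controls will not expose it. Ectopic targeting and sectors that miss the germline can look the same.

1. Map your primers against the whole T-DNA. A primer outside the homology arm may still bind the marker's promoter.
2. Repeat the digest beside a parental control, which must cut completely. Divide cut signal by total signal and score each plant as roughly 0, 50, 75 or 100% cleaved.
3. Record junction sizes without discarding long ones. They may be donor inserted into donor, but may also be true targeting with end joining on that side.
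4. Advance the four plants if they remain fully resistant, and add two half-cut plants. Mostly or fully cut plants come last.
5. Self each and genotype about twelve seedlings. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n seedlings is 1 − 0.75^n, or 97% for twelve. Sow more if you suspect chimerism.
6. Use a PCR specific to the original allele to find seedlings that lack it but keep the junction. Confirm by size or sequencing that their spanning product contains only the donor-derived allele. A junction segregating independently of the target lies elsewhere.
7. Examine both ends by DNA blotting and long-range PCR, since one correct junction can hide a one-sided event.

This ranking has thin support and may not transfer to tomato. End joining alone can also destroy both sites, so let the seedlings settle which lines you keep.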